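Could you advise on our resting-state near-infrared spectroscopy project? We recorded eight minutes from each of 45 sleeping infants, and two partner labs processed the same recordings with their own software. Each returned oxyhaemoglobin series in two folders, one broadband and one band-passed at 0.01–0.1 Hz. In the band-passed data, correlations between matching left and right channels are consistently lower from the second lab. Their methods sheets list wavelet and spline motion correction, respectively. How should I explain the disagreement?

Verify that both labs' filters actually ran before you blame motion correction. A folder name can describe a step that never happened.

For each infant and lab, subtract the broadband series from the band-passed one. All zeros means the setting had no effect. Then inspect the spectra, where real filtering strongly suppresses power above 0.1 Hz, including the heartbeat peak.

Next, put both broadband sets through one filter of your own and recompute each infant's between-lab gap in arctanh(r). The change estimates the filtering contribution. Test motion correction against whatever disagreement remains.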